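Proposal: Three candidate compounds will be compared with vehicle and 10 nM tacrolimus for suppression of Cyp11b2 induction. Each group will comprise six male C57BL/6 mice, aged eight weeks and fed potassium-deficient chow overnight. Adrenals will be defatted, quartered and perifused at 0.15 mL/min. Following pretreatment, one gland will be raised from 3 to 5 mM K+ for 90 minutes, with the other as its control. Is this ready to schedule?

Review: Every comparison rests on the vehicle group responding, and nothing here establishes that tissue from these particular donors will. Knowing that an animal reacts to a stimulus doesn't guarantee that its dissected organ does. If it doesn't, active and inactive treatments look identical.

That is the likely outcome with males, whose fragments remain near 1.0-fold with this stimulus. The finding is thinly documented and its mechanism unknown, but you risk thirty mice on five flat groups. Even the tacrolimus control would appear to have worked, since it is supposed to be flat.

I would approve after two changes. Substitute females, in which the same 90 minutes at 5 mM roughly doubles the transcript, and run a vehicle-only pilot before using any compound. The overnight diet can stay, as part of a procedure that works, though its own contribution is unmeasured. The pilot should give a ΔΔCt near −1, and its standard deviation will tell you whether six females per group are enough.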